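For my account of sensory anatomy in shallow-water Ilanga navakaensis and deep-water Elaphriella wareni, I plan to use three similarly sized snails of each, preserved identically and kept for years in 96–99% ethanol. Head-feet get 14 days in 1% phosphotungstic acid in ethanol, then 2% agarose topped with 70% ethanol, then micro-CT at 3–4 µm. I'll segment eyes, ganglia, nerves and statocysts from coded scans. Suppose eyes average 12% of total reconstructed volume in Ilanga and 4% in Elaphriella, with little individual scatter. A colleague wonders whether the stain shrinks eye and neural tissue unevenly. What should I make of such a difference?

Let's put a size on your colleague's concern. Ethanol and acidic stains can shrink tissue, and an eye need not respond like a ganglion. At 12%, the ratio of eye to everything else is 12 to 88, and at 4% it is 4 to 96, a difference of about 3.3-fold. To produce that from identical starting anatomy, we would need Elaphriella eyes to lose about 70% of their volume, or a third of their diameter, relative to the other tissues and beyond any loss in Ilanga.

Uneven shrinkage shared by both species would shift both percentages but leave that 3.3-fold contrast intact. Differently built eyes might shrink somewhat differently, but these specimens have the same preservation history and are already dehydrated before entering an ethanolic stain. Even an extra 20% loss in Elaphriella alone would only take its corrected share to about 5%. Collapse large enough to explain the gap should show as crumpled or detached layers at 3–4 µm.

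We should also look at the denominator, since larger ganglia or more completely traced nerves would lower the eye's share. The remaining structures would need to be over three times larger to explain everything, which is unlikely in similarly sized snails segmented to the same landmarks. Your absolute volumes will show this directly.

We can read this as a real anatomical difference: eyes make up about three times as much of the reconstructed sensory and nervous system in Ilanga. Report the values as preserved-tissue volumes. They are consistent with eye reduction in deep water, although two species alone cannot establish depth as the cause.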